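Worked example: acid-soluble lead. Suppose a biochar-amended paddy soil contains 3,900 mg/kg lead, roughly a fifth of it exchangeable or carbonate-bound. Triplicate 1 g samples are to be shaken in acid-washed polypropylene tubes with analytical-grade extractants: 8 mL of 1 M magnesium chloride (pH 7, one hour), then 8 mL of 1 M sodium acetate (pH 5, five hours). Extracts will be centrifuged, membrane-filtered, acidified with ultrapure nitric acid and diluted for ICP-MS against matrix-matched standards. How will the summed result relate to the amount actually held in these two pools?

We start with a fifth of 3,900 mg/kg, which is 780 mg/kg, or 780 µg of lead per tube. Across 16 mL of extractant, that averages about 50 mg/L.

Could lead in the concentrated salts inflate this? A 5% error would need about 39 µg, or 2.4 mg/L in the extractants. Analytical-grade salts should contribute at most a few micrograms, and acid-washed tubes and ultrapure acid much less, so we can dismiss contamination.

Could dissolved lead be lost before measurement? Even if it all entered one extract, we would have only about 0.5 mM, which concentrated chloride or acetate can hold as soluble complexes. Those complexes also limit losses to tubes and filters. Biochar and iron oxides may recapture some, but lead readsorbed in the first step gets another chance to dissolve during five hours in molar acetate at pH 5. We might lose a modest share, although nothing given suggests most of it.

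We should therefore expect the sum to approximate the two pools, at roughly 780 mg/kg, with any bias more likely to be somewhat low than high. Since the extractants define these pools operationally, we can trust the sum more than the split between them.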